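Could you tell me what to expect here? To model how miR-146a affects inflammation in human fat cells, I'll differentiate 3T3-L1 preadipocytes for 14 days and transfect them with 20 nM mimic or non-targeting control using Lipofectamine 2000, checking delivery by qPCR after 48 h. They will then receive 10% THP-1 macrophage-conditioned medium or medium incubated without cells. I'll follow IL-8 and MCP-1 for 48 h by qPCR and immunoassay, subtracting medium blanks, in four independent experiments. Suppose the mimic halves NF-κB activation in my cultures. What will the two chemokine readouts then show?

Let's start with what each assay can see. Our qPCR measures RNA from the adipocytes, while our immunoassay measures any recognised protein in the well, whoever made it. We might worry that a cell line responds somewhat differently from human fat, but here the difference is absolute: 3T3-L1 cells are mouse cells, and mice have no IL-8 gene. There is no IL-8 transcript or protein for the mimic to reduce.

Could we still get a signal? We could, because THP-1 cells are human, and their conditioned medium brings in IL-8 and MCP-1. A human IL-8 assay will probably read clearly positive, equally with mimic and control, just as it would if the mimic did nothing. Subtracting a matched conditioned-medium blank leaves roughly zero, or slightly less if some protein is lost. Subtracting only unconditioned medium leaves what looks like IL-8 induction that resists miR-146a.

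For MCP-1 we are on firmer ground. Mouse Ccl2 is expressed in these cells and responds to NF-κB, and human TNF-α and IL-1β in the conditioned medium can stimulate mouse cells. We need mouse primers and a mouse-specific immunoassay, since a human kit would mainly report what we added.

So, with NF-κB activation halved, we expect lower induced MCP-1 mRNA, followed by less accumulated mouse protein. The fall need not be exactly half, because other pathways also drive Ccl2. For IL-8, we expect no specific qPCR amplification and no adipocyte-derived protein in either group. If we keep 3T3-L1, we should measure the functional counterparts CXCL1 (KC) and CXCL2 (MIP-2). If IL-8 itself matters, we need human adipocytes, such as differentiated SGBS or primary cells, with matched conditioned-medium blanks.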